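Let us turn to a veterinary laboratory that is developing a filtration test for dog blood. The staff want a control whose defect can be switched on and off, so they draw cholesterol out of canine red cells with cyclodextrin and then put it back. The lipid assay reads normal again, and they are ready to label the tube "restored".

Would you sign that label? Human red cells can recover their full cholesterol content yet lack their cholesterol-rich rim domains and still filter badly. An extract cannot reveal this, because extraction erases location.

So stain living cells with the cholesterol probe mCherry-D4, keep temperature and spreading constant, and count rim and central patches under the confocal microscope. Sign only when content, patch number and the proportion at the rim all match untreated cells.

Even the human evidence is slim, so first check that untreated dog cells have rim domains and that depletion removes them.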